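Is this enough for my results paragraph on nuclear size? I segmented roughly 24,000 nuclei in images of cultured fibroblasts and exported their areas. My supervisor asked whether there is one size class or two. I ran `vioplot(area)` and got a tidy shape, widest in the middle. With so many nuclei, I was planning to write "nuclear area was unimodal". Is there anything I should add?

**Best answer:** Hold off on that sentence. You could get that same shape from two equally common classes whose means differ by around 2.5 within-class SDs. The default smoothing probably fills in the trough, and having lots of nuclei does not guarantee it will reappear.

Run these on the unrounded areas:

```r
diptest::dip.test(area)
DataVisualizations::MDplot(area)
hist(area, breaks = 100, freq = FALSE)
curve(dnorm(x, median(area), IQR(area)/1.349), add = TRUE)
```

A low dip-test p-value is evidence against a single mode, regardless of your violin. MDplot needs no tuning and helps locate the peaks, though it can exaggerate little bumps, so compare it with the histogram. Shoulders relative to the Gaussian curve suggest a mixture without establishing one.

If these reveal nothing, find out how sensitive they were. Generate 24,000 values from one Gaussian, then from pairs 2 to 3 SDs apart, plotting them and repeating the test about 100 times per case. Then write "no evidence of multimodality", naming your functions and the separation you could detect. Avoid "one population", because equal Gaussian classes closer than 2 SDs really do share one peak.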